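Why would a repairable receptor look almost beyond repair? I've been reading about cell fusion assays in which a peptide substitutes for a receptor's missing tip. The intact receptor's timetable underestimates rescue, probably because the shortened version assembles slowly. It does far better after waiting with peptide at the warmest temperature that prevents fusion.

What I take from this is that a timetable fitted to one molecule can conceal what its relative can do.

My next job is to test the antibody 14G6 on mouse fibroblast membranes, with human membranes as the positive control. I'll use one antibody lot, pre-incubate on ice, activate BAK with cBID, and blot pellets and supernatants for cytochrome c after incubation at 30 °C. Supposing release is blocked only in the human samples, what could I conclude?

Again one molecule's routine is being imposed on another, so failure might reflect only the routine. Mouse BAK lines up with the shortened receptor, and my cold incubation with the unsuitable timetable. Indeed, 14G6 associates roughly tenfold more slowly with mouse BAK, possibly because a loop has to shift first. After ice, cBID would reach mostly unbound protein and trigger release that no later binding could undo. The human control would show only that the antibody works, and "human-specific" would be the wrong conclusion.

The remedy differs slightly. Warmth itself starts fusion, whereas BAK at 30 °C should wait for cBID, so I needn't hunt for an arrest temperature.

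An ice-only negative is therefore inconclusive. I'll also pre-incubate both species at 30 °C for 30 minutes with 0.1 mg/mL antibody, then activate. Warmed tubes lacking cBID will check for spontaneous release, and a native gel shift will check binding. I'll decide on mouse reactivity from that experiment, stating the temperature.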